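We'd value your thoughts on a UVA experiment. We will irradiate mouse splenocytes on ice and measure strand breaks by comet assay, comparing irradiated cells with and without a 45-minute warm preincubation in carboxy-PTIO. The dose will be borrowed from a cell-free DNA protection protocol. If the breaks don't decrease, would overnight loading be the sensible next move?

Longer loading presumes that the compound is merely too scarce. Yet a protectant chosen without cells has had no chance to show whether it harms them, and any such harm offsets the rescue you're looking for. Your splenocytes might trade light-induced breaks for reagent-induced ones, leading you to discount nitric oxide. A night's incubation could enlarge that problem.

In embedded lymphocytes, just 30 warm minutes with carboxy-PTIO can cause substantial comet damage, even though it protects plasmid. Other cell types give conflicting results, so treat this as something to test in your preparation. Keep splenocytes unirradiated and take them through the same preincubation and chilling with scavenger, solvent or buffer, adding a positive control. If scavenger alone raises damage, go shorter or lower and confirm cell-free protection, or change reagent. Pursue uptake only if the scavenger curve follows vehicle from zero UVA upward.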